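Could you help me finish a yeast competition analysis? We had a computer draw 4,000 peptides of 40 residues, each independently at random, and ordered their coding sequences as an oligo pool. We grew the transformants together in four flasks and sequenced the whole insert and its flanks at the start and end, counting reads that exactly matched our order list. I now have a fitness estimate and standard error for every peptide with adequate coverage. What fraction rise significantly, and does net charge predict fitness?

Data like yours arise when lineages grow at different rates and their reads are assigned to sequences. If those sequences are discovered from the reads, mutation or uneven library construction can fill the table with near-identical relatives. These pass read filters and recur across flasks, so they must be clustered into families before counting.

Your table, however, contains only exact matches to a list of independent draws. A mutant cannot acquire its own row, and unrelated peptides of 40 residues essentially never resemble each other closely. Each peptide is already an independent unit, so use the ordinary analysis.

1. Count the n adequately covered peptides and the k that rise significantly.
2. Report k/n with a 95% binomial interval, such as the Wilson interval.
3. Regress fitness on net charge, weighting each peptide by 1/SE². No family term is needed.

State how many of the 4,000 lacked coverage, since harmful peptides may have disappeared early. Describe the hits as beating the pool average, which a harmless peptide can also do.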